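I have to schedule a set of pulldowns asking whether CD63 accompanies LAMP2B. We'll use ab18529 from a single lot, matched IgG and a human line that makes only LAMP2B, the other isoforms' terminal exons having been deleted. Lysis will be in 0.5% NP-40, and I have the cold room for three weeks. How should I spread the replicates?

Lot variation would worry most people, but one lot covers the whole series.

I'm attaching an isoform's name to whatever an antibody brings down, which goes wrong if a similar protein is captured with partners of its own. In ordinary cells, ab18529 recovers substantial LAMP2A, probably by cross-reaction. Since LAMP2A associates with CD63 and Alix, weak bands can't be credited to LAMP2B until the eluate has been checked and LAMP2A removed.

That error needs LAMP2A in the lysate, though, and this line makes none. The ordinary schedule will do.

I'll grow one independent culture each week and split its lysate equally between ab18529 and IgG, processing them together. Input and eluates will share a gel, and I'll compare CD63 enrichment over IgG across the three weeks.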